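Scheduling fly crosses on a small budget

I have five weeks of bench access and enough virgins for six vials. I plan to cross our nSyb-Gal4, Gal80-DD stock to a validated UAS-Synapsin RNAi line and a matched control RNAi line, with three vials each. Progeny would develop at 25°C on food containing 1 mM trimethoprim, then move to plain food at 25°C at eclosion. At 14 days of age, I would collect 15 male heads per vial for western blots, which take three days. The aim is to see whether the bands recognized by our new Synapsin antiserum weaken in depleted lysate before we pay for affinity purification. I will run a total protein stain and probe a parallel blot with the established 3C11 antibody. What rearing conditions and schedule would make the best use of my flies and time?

What do these flies need to provide? You need control heads containing Synapsin and matched heads containing clearly less at the time of collection. Nothing in that comparison depends on when the knockdown starts.

This settles the main worry about the rearing conditions. Gal80-DD depends on trimethoprim from food, and repression could be incomplete at 25°C, particularly through the nonfeeding pupal stage. If you wanted to claim that a defect arose only in adulthood, you would need to limit that leak and measure it. Here it would simply give depletion a head start, and Synapsin is not needed for survival. Cooling to 18°C would roughly double development time without making the antiserum test any better.

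Go ahead with all six vials on trimethoprim at 25°C, transfer to plain food at eclosion, and harvest at 14 days of age. Including the blots, you should finish in about four weeks. Your planned 3C11 blot and total protein stain will show whether the lysate is depleted enough to judge the new antiserum.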